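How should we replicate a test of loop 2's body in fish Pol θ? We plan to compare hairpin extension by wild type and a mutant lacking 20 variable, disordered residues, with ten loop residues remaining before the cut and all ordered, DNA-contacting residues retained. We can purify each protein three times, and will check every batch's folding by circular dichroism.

Best answer. A misfolded batch is the obvious worry, and your folding checks address it.

Replicating a deletion can also just reproduce a misattribution, if the cut removes a second function. The YAP mutation used to block binding to TEAD does this by weakening association with another partner, SRF. Similarly, the published loop 2 deletion removes a primer-binding hinge arginine, whose loss accounts for its hairpin defect.

That requires a substrate contact inside the deleted segment. Yours contains none, so use your two constructs and replicate normally. Treat the three purifications as your independent replicates, assaying mutant and wild type together each time. Titrate the enzymes and report the ratio of amounts needed for equal conversion, with its spread. A consistent deficit would suggest that the deleted segment contributes on this hairpin.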